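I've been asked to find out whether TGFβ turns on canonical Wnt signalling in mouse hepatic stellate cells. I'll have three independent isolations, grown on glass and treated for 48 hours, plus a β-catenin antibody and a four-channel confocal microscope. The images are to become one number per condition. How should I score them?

My first thought is nuclear brightness, but my treatment might change how much of the protein there is altogether. When a score has a second input, whichever group has more of that input seems to have more of the property being tested. Brain imagers meet this with an MRI index of water movement along vessels: nerve fibres running the same way add signal, so regions with more of them score higher.

My second input would be overall β-catenin abundance. If treated cells fill up with it, their nuclei will brighten, and I could announce activation that isn't there.

In fibroblasts, TGFβ can raise β-catenin everywhere, including the nuclear and dephosphorylated "active" pools, without inducing Wnt transcription. The nuclear:cytoplasmic ratio then slips a little, whereas APC knockdown raises it. Reports conflict, and for stellate cells this is only a suspicion, so I need to test it.

I'll segment with DAPI and a whole-cell stain, subtract each compartment's secondary-only background, and divide nuclear by cytoplasmic mean in every cell. I'll compare with vehicle within each isolation and report both intensities too. APC knockdown, beside non-targeting siRNA, should show whether my ratio responds. I'll claim activation only if nuclear intensity and ratio both rise and AXIN2 expression agrees.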